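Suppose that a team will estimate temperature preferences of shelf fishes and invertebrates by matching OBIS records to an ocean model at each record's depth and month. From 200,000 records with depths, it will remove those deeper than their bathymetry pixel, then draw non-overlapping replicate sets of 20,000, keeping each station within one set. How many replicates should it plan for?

Leakage of stations between replicates is the familiar hazard, and the design already prevents it.

The number depends on the yield of a filter whose threshold coincides with a heavily sampled place. Yields of this kind are hard to guess, because observations crowded at a threshold can cross it with very little error.

Here the crowd consists of seabed samples, probably tipped over by imprecise positions, depths or pixels. A guessed loss of 20% promises eight replicates. Yet shelf-dominated data can lose about half, which allows five at most, and those may be only about 5% benthic. The team would have fewer sets than planned, and little in them about bottom dwellers.

Because this loss is not seen consistently between labs, the team should measure it on a random sample before fixing the number. It should run two checks and report them apart. Excluding records reported below the 500 m contour but located on its shallow side may cost only 0.3%. The pixel comparison should flag, and retain on file, records exceeding the seafloor by more than their reported depth accuracy. The team should then plan replicates from the measured unflagged count, with a separate tally for known bottom-dwelling taxa.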